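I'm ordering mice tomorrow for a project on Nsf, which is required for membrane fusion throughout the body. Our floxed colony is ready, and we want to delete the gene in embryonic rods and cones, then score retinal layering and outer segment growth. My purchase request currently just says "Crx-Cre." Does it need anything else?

Specify the 219-kb BAC-Crx-Cre, and have the supplier confirm it. The 12-kb promoter version also deletes in the pigment epithelium and brain, which need Nsf too. It can therefore produce whorled retinas, stunting, and early death that you might attribute to photoreceptors. With the BAC line, outer segment failure can show up while layering and growth stay intact. Evidence across genes is thin, so cross your new mice to a tdTomato reporter and check that photoreceptors fluoresce while the pigment epithelium remains unlabeled.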